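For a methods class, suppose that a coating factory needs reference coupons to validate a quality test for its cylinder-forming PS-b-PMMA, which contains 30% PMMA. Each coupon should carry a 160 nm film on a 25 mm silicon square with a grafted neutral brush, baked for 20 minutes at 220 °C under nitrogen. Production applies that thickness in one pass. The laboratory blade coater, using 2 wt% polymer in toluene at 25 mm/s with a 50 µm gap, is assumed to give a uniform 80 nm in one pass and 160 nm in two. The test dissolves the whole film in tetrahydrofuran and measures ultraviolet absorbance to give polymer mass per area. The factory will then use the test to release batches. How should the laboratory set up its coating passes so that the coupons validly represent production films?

The obvious plan is two passes, giving 160 nm. My hesitation is that production uses one, so I need to work out whether that difference can reach the measurement.

A second pass puts toluene onto a film that dissolves in toluene. It could redissolve or move the first layer, so thicknesses need not add. But the stated assumption is that two passes give a uniform 160 nm, which settles that concern here.

Next I wonder about structure. Rewetting and drying could change cylinder orientation or defect density, and 20 minutes at 220 °C might not erase that history, especially in a film several domain spacings thick. That would matter for microscopy or scattering. This test, however, dissolves the whole film in tetrahydrofuran, destroying its morphology before anything is measured. The absorbance then comes mainly from the styrene units, and for the same copolymer it follows the dissolved mass.

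Could equal thicknesses hide unequal masses? That would require different densities, and cylinder orientation does not appreciably change density. The bake is also far above the glass transitions of both blocks, so I would not expect voids to survive.

Could the second pass leave extra toluene, which absorbs in the same ultraviolet region as polystyrene? A film this thin, held well above toluene's boiling point and its own glass transition for 20 minutes, should lose essentially all of it. The brush could contain styrene too, but it is grafted, so it stays on the silicon regardless of the number of passes.

None of these gives the test a way to distinguish the two coating histories, so reformulating to reach 160 nm in one pass would gain nothing.

I would use two passes at the existing settings of 2 wt% in toluene, 25 mm/s and a 50 µm gap, followed by the specified bake. Given the stated thickness and uniformity, I am confident these coupons will represent production films for polymer mass per area.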